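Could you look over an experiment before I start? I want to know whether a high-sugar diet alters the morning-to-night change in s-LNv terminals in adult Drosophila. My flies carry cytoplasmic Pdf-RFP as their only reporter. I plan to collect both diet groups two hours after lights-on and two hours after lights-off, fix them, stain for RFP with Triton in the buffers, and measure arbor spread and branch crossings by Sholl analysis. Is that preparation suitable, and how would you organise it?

Yes, it is suitable. Fixation and detergent staining become a concern when the aim is to count thin filopodia on these terminals, since many can go unseen afterwards despite a normal-looking arbor. That work calls for a membrane reporter in freshly dissected brains. You are measuring the spread and branching of the arbor itself, for which fixed tissue is the right material.

Keep your present flies. Cytoplasmic Pdf-RFP reports the daily remodelling well. In fixed brains of flies expressing CD8::GFP under Pdf-GAL4, the change is blunted or undetectable, most likely through an effect of that reporter, so do not cross it in.

At each collection time, remove the heads and fix them in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation. Dissect afterwards. Follow those conditions closely, because leaving heads to fix on ice without agitation deforms roughly three quarters of brains. Fixing whole flies after de-waxing them in ethanol does about as much harm.

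Wash and stain for RFP as you intended, giving all four combinations of diet and time the same solutions and incubation periods. Mount every brain in the same medium. Measured length and complexity depend on the mountant, so changing it partway through could create a difference between your groups.

Acquire stacks covering the entire terminal arbor with consistent settings, and code the files so that the scorer knows neither diet nor collection time. Centre the Sholl rings on the same anatomical landmark in each brain, and apply one definition of spread throughout. Treat each fly as a replicate, and test the interaction between diet and time, as your question is whether the size of the daily change depends on the food.

Go ahead with the fixed, stained Pdf-RFP brains.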